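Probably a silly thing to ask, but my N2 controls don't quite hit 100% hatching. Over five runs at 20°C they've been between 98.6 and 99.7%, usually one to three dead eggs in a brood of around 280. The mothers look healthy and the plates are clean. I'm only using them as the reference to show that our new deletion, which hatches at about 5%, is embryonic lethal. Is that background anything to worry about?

No, that's normal for N2. Healthy wild type worms lose the odd embryo, and 98.6 to 99.7% hatching over five runs is a good, consistent control. Against that, 5% hatching is unmistakable, so go ahead with the data you have.

Report the N2 values as measured, with the numbers of mothers, embryos and runs for both strains. There's no need to correct for the background. Since a few deletion embryos do hatch, I'd describe the phenotype as highly penetrant embryonic lethality.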